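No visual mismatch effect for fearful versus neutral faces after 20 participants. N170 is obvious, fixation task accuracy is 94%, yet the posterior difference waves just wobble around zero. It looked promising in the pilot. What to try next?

My best bet is that the effect is small relative to your noise and the pilot overestimated it. A clear N170 shows that the recording and face triggers work, but visual mismatch is often around 1 µV or less. I'd pause recruitment and work through these in order.

1. Check precision. Take mean amplitude at P7, P8, PO7 and PO8 in your planned window (or roughly 200 to 350 ms), using an average reference. If the confidence interval includes a worthwhile effect, the result is inconclusive. Twenty people gives 80% power only for a standardised effect of about 0.66.

2. Count the trials reaching each average. I'd want 150 to 200 deviants per emotion. If selection rules or blink rejection remove many, correct the blinks and keep all standards except those directly after deviants.

3. Verify the labels and subtraction. Codes shifted by one trial can preserve the N170 while erasing the mismatch, so compare them with the presentation logs. Run the pilot through the current script too, since losing its effect would implicate processing. If you reversed the roles, compare each expression as deviant with itself as standard.

4. Look for changes since the pilot, especially face size, position, timing and session length. Compare early and late blocks in case the response habituates, treating anything you find as exploratory.

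If the interval is tight around zero and the coding is sound, change the design. I'd start with 150 to 200 ms faces, a jittered 450 to 650 ms gap, 15% deviants and several luminance-matched identities. Swap the emotions' roles between blocks and exclude trials near fixation targets or button presses. Add an equiprobable block with several expressions if you need to separate prediction from adaptation.

Try that in a fresh sample, with a short block of attended fearful targets as a positive control, which should give a clear P3. Budget about 50 people for a standardised effect of 0.4.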